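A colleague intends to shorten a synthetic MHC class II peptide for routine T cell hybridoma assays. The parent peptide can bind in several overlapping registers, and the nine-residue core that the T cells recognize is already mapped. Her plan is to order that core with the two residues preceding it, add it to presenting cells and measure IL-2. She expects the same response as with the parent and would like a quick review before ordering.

I would keep four native residues ahead of the core, even if they preserve another register. For ovalbumin presented on I-Ad to DO11.10, leaving just two cuts potency about sevenfold and peak IL-2 by a third. Glycine padding only partly repairs this, whereas native 325–337 is fully active. Other epitopes may not share that benefit, so treat the longer design as the starting point and titrate the shorter one against it, with matching termini. Unless the shorter peptide at least equals it in both potency and maximum, use the four-residue flank.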